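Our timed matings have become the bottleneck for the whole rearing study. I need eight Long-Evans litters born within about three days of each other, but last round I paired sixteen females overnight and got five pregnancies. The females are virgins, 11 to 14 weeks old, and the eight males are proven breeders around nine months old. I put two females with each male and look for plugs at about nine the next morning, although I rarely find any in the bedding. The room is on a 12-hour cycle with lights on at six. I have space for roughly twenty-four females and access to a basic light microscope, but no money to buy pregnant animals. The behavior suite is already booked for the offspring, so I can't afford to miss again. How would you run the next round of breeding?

I'd use all 24 females and pair them only in proestrus. Five of sixteen is about what one unstaged night gives with a four to five day cycle, so your animals are probably fine.

Take saline vaginal smears each morning for 10 to 14 days, and view them unstained at 100x with the condenser lowered. Proestrus shows clusters of round, nucleated cells with few leukocytes. Keep the lavage shallow, since cervical stimulation can cause pseudopregnancy.

Pick the three consecutive nights with the most predicted proestrus females. Confirm by smear each morning, then put one female into each male's cage at about five. Expect roughly 14 to 18 pairings and 10 to 14 litters, born about 22 days later.

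Smear for sperm at seven the next morning, because rat plugs fall out and vanish into bedding. Aim for at least twelve positive females, adding a fourth night if you're short. Weigh them regularly, as a gain of around 30 g by day 10 to 12 suggests pregnancy. If the booking allows, start early enough for a backup round.

If staging proves difficult, house three females per male for four nights, cage size permitting, and check for sperm daily. That covers most of a cycle and lets you pick the eight closest litters.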